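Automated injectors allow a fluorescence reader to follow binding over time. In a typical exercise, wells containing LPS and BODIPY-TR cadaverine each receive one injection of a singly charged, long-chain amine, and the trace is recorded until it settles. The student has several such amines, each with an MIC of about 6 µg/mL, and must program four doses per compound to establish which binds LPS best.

The trace rises because probe that is quenched on LPS brightens when a competitor releases it. Surfactant-like competitors can also dim it again, probably by concentrating it in mixed micelles with LPS. A quarter of the MIC may thus give a substantial signal, while doses from about twice the MIC may give less than the peak. Dosing high to ensure saturation can consequently understate binding or invert a ranking. This can happen in clear solution, below the amine's own critical micelle concentration, and with a normal LPS-free control.

Program a doubling series that ends at the MIC, here 0.75, 1.5, 3 and 6 µg/mL. Because this guideline derives from very few compounds, locate the turning point beforehand by taking one amine to 24 µg/mL under the same conditions. Lower the series if it peaks early.

At a fixed time, calculate 100 × (F − F0)/(Fref − F0), using the sample signal F, the LPS-plus-probe baseline F0 and the excess-colistin signal Fref. Report every dose, but compare compounds at matched molar concentrations only where response still increases with dose.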